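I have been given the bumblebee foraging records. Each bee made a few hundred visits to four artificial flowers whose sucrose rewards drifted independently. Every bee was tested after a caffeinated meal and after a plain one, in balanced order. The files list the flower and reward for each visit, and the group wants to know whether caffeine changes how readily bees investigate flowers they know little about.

Bees may keep revisiting flowers from several visits ago. With only a last-visit bonus, that would resemble avoiding uncertainty, and weakened habits could hide reduced exploration.

I'll give every flower a trace, initially zero, updated each visit by H ← H + α(visited − H), with visited coded 1 or 0. Then I'll fit P ∝ exp[β(μ + φU + ρH)], where μ is Kalman-estimated reward and U counts distinct other flowers visited since this one. Caffeine must be free to shift both ρ and α, alongside β and my target, φ. Cross-validation against α = 1 will show whether bees need this.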